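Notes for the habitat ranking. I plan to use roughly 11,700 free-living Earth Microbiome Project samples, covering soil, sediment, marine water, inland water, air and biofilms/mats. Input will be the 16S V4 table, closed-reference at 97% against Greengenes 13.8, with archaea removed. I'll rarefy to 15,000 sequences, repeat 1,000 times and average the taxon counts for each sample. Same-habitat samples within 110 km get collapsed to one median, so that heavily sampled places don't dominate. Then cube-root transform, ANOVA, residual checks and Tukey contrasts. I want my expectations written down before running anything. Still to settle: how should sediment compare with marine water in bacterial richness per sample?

Start with what goes into the tube. Sediment packs oxygen gradients, varied electron acceptors, particle surfaces and deposited cells into a small volume. Marine water is better mixed and often dominated by a few groups, so 15,000 reads reach fewer taxa. Extraction and PCR miss some lineages in both, while relic DNA probably adds more to sediment.

Reference matching is the next place taxa disappear. Close relatives merge at 97%, and reads without a Greengenes match are discarded. Could that reorder the habitats? It would have to remove at least half of sediment's richness relative to seawater's, given a likely gap of twofold or more. Sediment probably does lose more novel lineages, but many of its taxa still match, and seawater also loses diversity as groups like SAR11 collapse. I would expect a narrower gap with the same order.

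After archaea are removed and reads rarefied, the averaging needs one precaution. Count the OTUs in each draw and average those totals. Averaging the abundance tables and then counting nonzero entries would recover nearly every OTU and undo the rarefaction. Taking geographic medians of richness and cube roots should preserve a broad separation.

I would write down that sediment will be richer per sample than marine water, by roughly two- to threefold, with some overlap between sites and a Tukey contrast that probably separates them. Describe the measure as reference-matched 97% OTUs per 15,000 reads.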